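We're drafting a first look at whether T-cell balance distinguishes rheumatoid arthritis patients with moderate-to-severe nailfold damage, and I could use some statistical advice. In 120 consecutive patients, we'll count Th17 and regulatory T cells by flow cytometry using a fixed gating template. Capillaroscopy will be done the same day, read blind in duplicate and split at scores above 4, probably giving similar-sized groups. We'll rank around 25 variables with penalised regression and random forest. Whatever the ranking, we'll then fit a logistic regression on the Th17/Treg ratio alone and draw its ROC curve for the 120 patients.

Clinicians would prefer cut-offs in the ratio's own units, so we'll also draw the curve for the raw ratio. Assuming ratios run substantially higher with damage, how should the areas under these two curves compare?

The deciding detail is that your logistic model has just one predictor. With a positive slope, which substantially higher ratios in the damaged group will give, fitted probability rises strictly with the ratio. All 120 patients keep the same rank order, and an ROC curve depends only on that order.

Fitting and evaluating on the same patients can raise a worry about overfitting, but to gain area the model would have to reorder them. Estimating an intercept and one positive slope cannot do that. The 25-variable ranking adds no selection bias either, because you chose the ratio regardless of its outcome.

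The two curves will therefore coincide, and their areas will be exactly equal. Report one AUC with its confidence interval, and give clinicians cut-offs directly in ratio units. Any probability threshold p corresponds to a ratio of [ln(p/(1 − p)) − intercept]/slope, with identical sensitivity and specificity.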